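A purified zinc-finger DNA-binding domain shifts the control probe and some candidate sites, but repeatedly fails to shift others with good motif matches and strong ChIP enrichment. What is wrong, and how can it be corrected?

Probably nothing is wrong with the prep, since the control shifts. Most likely those sites bind the isolated domain weakly and depend in cells on partners or the rest of the protein. ChIP also detects indirect binding.

First, titrate the protein and compete the control shift with 10- to 200-fold excesses of each unlabelled site, including a mutant control. Efficient competition points to poor probe labelling or complexes dissociating in the gel, so check labelling and annealing, reduce poly(dI-dC), and run cold without EDTA, or use fluorescence polarisation.

Poor competition suggests missing context. Try longer probes spanning the ChIP summit, and compare full-length protein with the domain at equal molarity before calling a site negative. The isolated fingers of Drosophila CTCF can miss sites that the whole protein binds directly, though that may not hold for your protein. Then try nuclear extract. If those fail, mutate the motif in cells and repeat the ChIP. Persistent enrichment means that motif isn't what recruits the protein.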